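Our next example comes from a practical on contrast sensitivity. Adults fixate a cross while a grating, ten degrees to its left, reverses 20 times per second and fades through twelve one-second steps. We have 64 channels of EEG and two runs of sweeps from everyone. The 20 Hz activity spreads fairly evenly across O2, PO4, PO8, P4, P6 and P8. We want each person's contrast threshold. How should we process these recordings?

You may remember that the whole-head average can be a poor choice for a centrally viewed grating. There the response is concentrated at Oz, so subtracting a small cluster around Oz can cancel proportionally more shared noise than signal.

But look at where this grating is. It sits in the left visual field, and the response is a broad patch over the right hemisphere. There is no compact peak at Oz to isolate. Moving the cluster to the right would not rescue the idea, because those electrodes carry similar responses and would subtract them from one another. We will use the ordinary whole-head average.

First, repair bad channels and discard trials with large artifacts or breaks in fixation. Second, subtract the mean of all scalp channels from each channel.

Third, within each run, average the trials for each contrast step in the time domain. Take the Fourier transform and read the amplitude at 20 Hz, our reversal rate.

Fourth, estimate the noise. One-second steps give bins one hertz apart, so skip 19 and 21, and use 13 through 18 and 22 through 27. Subtract the mean of those twelve amplitudes from the response amplitude and divide by their standard deviation. That is your z-score.

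Fifth, find each person's electrode with the highest mean z over the six strongest contrasts. Expect it to be on the right.

Sixth, walk from high contrast to low. Put the threshold at the last nonsignificant step for which at least three of the four steps just before it exceed 2.33. If no step qualifies, record a failed estimate.

Finally, count the failures and calculate ICC(3,1) between the two runs. Good agreement tells you that the measure repeats within a session. To claim that it reflects what people can see, you would need behavioral measurements as well.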